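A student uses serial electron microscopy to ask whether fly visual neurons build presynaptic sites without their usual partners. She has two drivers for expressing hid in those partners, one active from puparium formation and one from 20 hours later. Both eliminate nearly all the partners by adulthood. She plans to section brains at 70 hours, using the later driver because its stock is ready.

1. Will the partners be gone at sectioning? Possibly not. Death and clearance can take days, leaving perhaps half their membrane signal after 50 hours. Evidence across cell types is thin, so she must check.

2. What should she measure? She should coexpress membrane GFP and image matched regions throughout synapse formation. With R = mean GFP / mean neuropil counterstain, loss is 1 − mean R(ablated) / mean R(stage-matched controls).

3. Which driver should she use? She needs whichever leaves least during that window without disrupting the tissue. Equal adult ablation can conceal very unequal pupal ablation.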